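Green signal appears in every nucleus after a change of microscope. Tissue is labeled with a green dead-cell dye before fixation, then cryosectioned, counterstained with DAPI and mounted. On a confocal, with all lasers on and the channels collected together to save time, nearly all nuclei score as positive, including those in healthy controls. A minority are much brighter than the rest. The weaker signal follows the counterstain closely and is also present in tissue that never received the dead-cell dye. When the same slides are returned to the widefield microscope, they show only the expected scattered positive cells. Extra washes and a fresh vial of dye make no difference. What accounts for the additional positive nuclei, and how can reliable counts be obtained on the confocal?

The extra positives are almost certainly DAPI bleeding into the green channel. DAPI's emission extends well into the green, so with the 405 nm laser on during simultaneous collection, every nucleus registers in that detector. This explains the signal in tissue without dead-cell dye. The widefield's green filter set barely excites DAPI, so it shows only the true positives, which are the bright minority on the confocal.

To confirm, image the DAPI-only tissue and turn off the 405 nm laser, leaving everything else unchanged. The green nuclei should disappear.

For counting, acquire sequentially, with only the 405 nm laser on for DAPI (collecting about 415 to 470 nm) and only the 488 nm laser on for green (about 500 to 550 nm). Check that the 405 really is off during the green step. Switching between lines keeps the channels registered, and bidirectional scanning or less averaging can recover much of the extra time.

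Set the green gain on a known positive sample so that it doesn't saturate, then set the threshold above the signal in DAPI-only tissue. Keep both fixed, segment nuclei using DAPI, and score mean green intensity per nucleus. The positive fraction should be close to the widefield result for the same regions. Avoid prolonged UV viewing beforehand, since it can convert DAPI to a green-emitting form that persists even with sequential scanning. If that happens, move to a fresh field and capture green first.

If simultaneous collection is essential, use a far-red counterstain such as DRAQ5 on new sections and leave the 405 off. Existing unsaturated images can be corrected by subtracting the bleed-through fraction measured in DAPI-only tissue at identical settings, but reimaging the slides will give more trustworthy counts.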